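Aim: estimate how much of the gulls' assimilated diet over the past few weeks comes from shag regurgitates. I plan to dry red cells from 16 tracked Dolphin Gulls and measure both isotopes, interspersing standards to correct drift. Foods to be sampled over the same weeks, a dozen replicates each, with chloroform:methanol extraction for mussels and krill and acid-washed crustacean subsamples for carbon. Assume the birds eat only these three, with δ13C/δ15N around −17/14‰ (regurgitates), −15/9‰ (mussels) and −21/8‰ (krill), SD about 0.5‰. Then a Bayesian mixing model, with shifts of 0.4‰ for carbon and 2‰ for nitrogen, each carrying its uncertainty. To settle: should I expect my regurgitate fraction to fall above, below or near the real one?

I first want to know what fixes the regurgitate fraction. At −17‰ carbon, the line joining mussels and krill lies at about 8.7‰ nitrogen, so regurgitates stand 5.3‰ above it. Nitrogen therefore does most of the work, and a 0.5‰ error in the corrected blood value moves the fraction by about 0.09. A dozen replicates fix each source mean to roughly 0.15‰, which is small against that separation.

The uneven food preparation gives me pause. Chloroform:methanol can remove some nitrogenous material, raising δ15N by roughly 0 to 1‰. If mussels and krill both rose by 0.5‰, a true fraction of 0.50 would read about 0.45. Meanwhile, lipid left in the regurgitates might lower their δ13C by 1 to 2‰, but the mussel-krill line is so shallow that this changes the nitrogen separation by only 0.2 to 0.3‰, worth about 0.02 to 0.03. Red cells contain little lipid, and acid treatment is confined to the carbon subsamples.

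Next I compare timescales. Red cells in a bird this size turn over isotopically with a half-life of roughly two weeks, which suits a question about recent weeks and the matching food collection. Some older diet will linger, but it would take a substantial switch just beforehand to mislead me, and nothing suggests one.

Finally, the nitrogen shift could be off. Two per mil is reasonable for avian red cells, but a true value of 2.5‰ would inflate my estimate by about 0.09. That error would be shared by all 16 birds, so it matters that the model carries it. It could go either way and is comparable to or larger than the preparation effects.

I would expect the regurgitate fraction to fall near the real one, within roughly 0.10 to 0.15, with no strong directional bias. The uncertainty in the nitrogen shift will probably set much of the interval's width.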